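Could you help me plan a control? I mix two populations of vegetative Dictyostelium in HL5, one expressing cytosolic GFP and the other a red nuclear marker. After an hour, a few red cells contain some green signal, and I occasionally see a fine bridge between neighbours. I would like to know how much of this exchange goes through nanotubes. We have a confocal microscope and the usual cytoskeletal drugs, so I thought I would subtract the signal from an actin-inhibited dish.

Use 50 µM cytochalasin D for that dish. The choice of drug matters most, because disrupting F-actin does not necessarily remove Dictyostelium nanotubes. Latrunculin B at 10 µM increases them roughly 25-fold, possibly with microtubule support, and they also form in 5 µM latrunculin A. Subtracting a latrunculin dish could make your estimate too small or even negative.

1. Set up four mixed cultures: vehicle, 50 µM cytochalasin D, 10 µM latrunculin B, and both drugs. Untreated tubes are scarce, so you need latrunculin to show that you can see them and the combination to test suppression.
2. Equalize DMSO. With stocks of 20 mM cytochalasin D and 10 mM latrunculin B, bring every dish to 0.35%.
3. Incubate for 20–60 minutes at 22 °C, and leave the drugs in while measuring.
4. Image live, since fixation damages tubes. Take z-stacks at 0.2–0.5 µm spacing in at least ten fields per condition, in three independent experiments.
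5. Count thin connections lying at least partly above the substrate. Check brightfield or a freshly added membrane stain, because latrunculin makes actin labelling patchy.
6. Calculate 100 × tubes / total cells and 100 × connected cells / total cells.
7. Confirm that tubes are plentiful with latrunculin alone and essentially absent from both cytochalasin conditions. Aim for about 1,000 cells each. Zero tubes in N independent cells gives an approximate 95% upper bound of 300/N per 100 cells.
8. Subtract the percentage of red cells acquiring GFP under cytochalasin D from the percentage under vehicle.

Call the difference cytochalasin-sensitive transfer, since the drug can also impair engulfment and movement. The evidence for this control is limited and concerns tube counts, so confirm the route by watching GFP cross a bridge.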